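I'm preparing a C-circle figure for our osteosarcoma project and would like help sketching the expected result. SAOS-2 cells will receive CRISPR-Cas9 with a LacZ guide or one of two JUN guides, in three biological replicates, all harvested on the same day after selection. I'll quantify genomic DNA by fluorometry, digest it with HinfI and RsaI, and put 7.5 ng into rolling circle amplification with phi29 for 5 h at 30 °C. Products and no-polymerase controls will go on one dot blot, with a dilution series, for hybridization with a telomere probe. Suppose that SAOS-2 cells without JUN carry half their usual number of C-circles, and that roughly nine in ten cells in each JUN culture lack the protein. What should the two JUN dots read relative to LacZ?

C-circles are partly single-stranded telomeric circles that prime their own copying by phi29, producing long G-rich strands that the probe detects. Within the assay's linear range, signal is proportional to the number of circles added. Equal DNA inputs represent about equal numbers of cells, so each dot reports the average for its culture.

In each JUN culture, the 90% of cells lacking the protein contribute half their usual amount, while the remaining 10% contribute the full amount. That gives (0.9 × 0.5) + (0.1 × 1) = 0.55.

Could the guides alter C-circles through off-target cutting? It would take a sizeable effect in much of the culture to move this average, and two different guides are unlikely to share one. Cas9 expression and selection are also common to the LacZ cells.

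Sketch LacZ at 1.0 and both JUN dots at about 0.55, with the no-polymerase dots near blank. After background subtraction, each JUN dot should look much like a twofold dilution of LacZ, with some scatter among replicates.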